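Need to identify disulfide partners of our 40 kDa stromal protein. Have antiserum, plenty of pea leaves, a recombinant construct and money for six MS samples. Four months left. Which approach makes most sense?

I'd use a resolving-cysteine mutant as bait to trap partners from pea stroma, provided your protein has a thioredoxin-like cysteine pair. It stabilizes otherwise fleeting mixed disulfides and needs no transgenic plants.

Change the resolving cysteine to serine, and make a control lacking both cysteines. Couple 1 to 2 mg of each to resin, reduce, and wash out the reductant. Isolate intact chloroplasts on Percoll, lyse hypotonically without DTT, and incubate 10 to 20 mg of stromal protein with each resin for one to two hours. Wash with 0.5 M NaCl, then detergent, and elute with 10 to 20 mM DTT.

Spend the six samples on three independent preparations of bait and control, but only once silver-stained pilots show a clear difference. Ask the facility to search the pea genome's predicted proteins.

If the catalytic cysteines are unknown, or the protein is more likely a redox target, use your antiserum instead. Acid-quench chloroplasts with 10% TCA, alkylate in SDS with 20 to 50 mM NEM, dilute into Triton buffer and immunoprecipitate with crosslinked antibody, against a preimmune control. Run a nonreducing western of that material in week one, since strong DTT-sensitive upper bands that contain your protein would make this the better route. Be wary at 50 to 55 kDa, where Rubisco's large subunit can give more background without reductant and mimic your protein linked to a thioredoxin. If a band overlays Rubisco on Ponceau, check that it is specifically enriched by your immunoprecipitation before spending MS samples on it.

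Aim to submit by week eight, leaving time to confirm the best two hits with recombinant proteins.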